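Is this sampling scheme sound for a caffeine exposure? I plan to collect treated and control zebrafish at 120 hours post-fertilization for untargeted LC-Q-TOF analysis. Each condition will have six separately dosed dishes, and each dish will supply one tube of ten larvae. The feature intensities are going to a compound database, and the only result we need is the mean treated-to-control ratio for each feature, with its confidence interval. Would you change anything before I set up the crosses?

Your scheme suits that goal. Pools become a problem when someone needs to connect a metabolic profile to an individual's morphology. Badly malformed larvae differ metabolically from others given the same drug, and once they are ground up together that difference can't be recovered. In such a project it pays to compare singles with pools on your own instrument, since one larva can give about as many usable features as ten, although not every lab finds this.

You, however, need only a group mean and its uncertainty. Several independent pools estimate exactly that, and your six separately dosed dishes provide them. The individual detail you give up would never enter the database.

Keep the six tubes separate through extraction and injection, and run your usual blanks and reference samples. For each feature that passes filtering, divide the mean of the treated pools by the mean of the control pools. Go ahead with ten per tube, and calculate the interval with six replicates per condition.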